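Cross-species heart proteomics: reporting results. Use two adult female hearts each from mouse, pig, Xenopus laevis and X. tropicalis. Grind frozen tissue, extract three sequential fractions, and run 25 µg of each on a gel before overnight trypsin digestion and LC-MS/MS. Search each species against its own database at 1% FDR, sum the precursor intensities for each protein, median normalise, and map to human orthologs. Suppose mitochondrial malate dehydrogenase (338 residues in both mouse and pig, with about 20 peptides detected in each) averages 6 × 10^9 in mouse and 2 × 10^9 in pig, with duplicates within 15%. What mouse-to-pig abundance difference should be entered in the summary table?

The measured ratio is 6 × 10^9 divided by 2 × 10^9, or three. Whether that represents abundance depends on what else differs between the mouse and pig measurements.

Summed intensity tends to rise with protein length, because longer proteins supply more peptides. To explain this result, the mouse protein would need to offer roughly three times as much detectable sequence. Both orthologs have 338 residues and yield about 20 peptides, so length effectively cancels, and dividing by theoretical peptide number would change little.

Sequence differences can also alter cleavage and ionisation, and these effects do not cancel exactly between species. However, mitochondrial malate dehydrogenase is highly conserved among mammals, so many peptides will be identical and the signal is spread over many measurements. Substituted peptides would have to carry about two thirds of the mouse signal and almost vanish in pig to create the whole difference. A modest shift is much more likely, and the ratio among identical peptides offers an easy check in the existing data.

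Finally, equal loading and median normalisation make this a comparison against each heart's typical detected protein. A false threefold difference would require a large change in that baseline or in extraction. That is unlikely for a soluble enzyme in two mammalian hearts processed alike, with fractions combined in the same way. The direction also fits the greater mitochondrial content of the fast-beating mouse heart, and the 15% spread between duplicates is small beside the difference.

The table should show approximately threefold higher in mouse than in pig, a mouse-to-pig ratio of 3 or log2 ratio of about 1.6. It should be labelled as relative abundance from median-normalised summed precursor intensity, with two hearts per species. No length correction is needed.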